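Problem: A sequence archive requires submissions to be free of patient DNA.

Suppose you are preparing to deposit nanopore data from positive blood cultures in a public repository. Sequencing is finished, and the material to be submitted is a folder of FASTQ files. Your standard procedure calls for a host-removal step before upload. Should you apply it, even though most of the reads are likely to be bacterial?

Yes, apply it. Host removal is a poor bargain when it is done at the bench, before positive broth is sequenced. The DNA is usually mainly microbial already, so the best possible gain is about 60%, and the MolYsis and QIAamp DNA Microbiome kits have cost at least one laboratory its usable sequence by yielding impure extracts.

Your step acts on files from a finished run. It cannot alter DNA purity or harm a pore. Its purpose is privacy, and even a minority of human reads can carry identifying variants.

To resolve the problem, keep the original files in controlled storage and run a human-read filter on every sample. NoHuman with its default settings is one option. Align the retained reads to a human reference to look for stragglers, and remove any convincing matches. Check that file names and read headers contain no patient identifiers, and keep raw signal files out of the submission because they still encode the human sequence.

Record the filter version in the metadata and upload the filtered FASTQ files.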